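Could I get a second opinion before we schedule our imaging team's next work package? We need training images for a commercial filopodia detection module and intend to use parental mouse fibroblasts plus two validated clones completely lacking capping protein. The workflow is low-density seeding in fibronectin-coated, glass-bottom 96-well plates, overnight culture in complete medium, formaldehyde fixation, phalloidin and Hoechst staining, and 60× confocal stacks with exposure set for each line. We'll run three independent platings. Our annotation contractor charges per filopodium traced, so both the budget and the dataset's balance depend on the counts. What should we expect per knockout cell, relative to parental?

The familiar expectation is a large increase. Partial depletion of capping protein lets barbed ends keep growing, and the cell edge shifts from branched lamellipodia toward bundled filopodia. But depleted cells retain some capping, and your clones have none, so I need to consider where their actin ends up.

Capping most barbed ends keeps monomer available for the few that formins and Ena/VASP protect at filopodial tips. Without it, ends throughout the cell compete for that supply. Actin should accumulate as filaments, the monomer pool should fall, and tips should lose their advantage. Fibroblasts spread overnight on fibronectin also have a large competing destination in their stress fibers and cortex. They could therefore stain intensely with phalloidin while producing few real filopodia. But would that be a limit of the cells or of the coating? A monomer shortage should follow them onto any surface, whereas an effect of strong adhesion should lift on a weaker one. Three platings on fibronectin cannot separate these.

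It takes an experiment to tell, and on the limited evidence available the coating turns out to matter. On fibronectin they build dense stress fibers and more, larger adhesions, with little or no excess of filopodia. On bare glass or poly-L-lysine they adhere poorly yet make numerous filopodia, so they have monomer enough. Higher membrane tension in spread cells is a suggested cause, but remains untested.

With your workflow, expect about parental counts per knockout cell, leaving the dataset without the filopodia-rich class you wanted.

Before scheduling, run one plate with all three lines in uncoated, poly-L-lysine and fibronectin wells. A conventional starting recipe is 0.01% poly-L-lysine for 30 minutes, followed by water rinses. Fix gently so that weakly attached cells stay put, and take short live movies so that your contractor isn't paid to trace retraction fibers. Compare knockout with parental on each surface, and set the budget from those counts, since there is no dependable fold increase to quote in advance.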